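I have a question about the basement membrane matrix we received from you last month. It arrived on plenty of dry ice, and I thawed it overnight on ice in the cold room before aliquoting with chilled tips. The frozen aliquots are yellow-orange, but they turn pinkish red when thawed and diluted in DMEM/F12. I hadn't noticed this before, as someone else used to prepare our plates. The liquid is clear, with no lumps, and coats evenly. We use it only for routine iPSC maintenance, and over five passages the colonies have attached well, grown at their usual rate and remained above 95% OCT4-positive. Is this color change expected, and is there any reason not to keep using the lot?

Yes, the color change is expected, and nothing you describe is a reason to stop using the lot.

The color comes from phenol red, the pH indicator in the matrix. Freezing, and exposure to carbon dioxide from dry ice, shift the pH and turn it yellow or orange. Once the matrix thaws and is diluted in DMEM/F12, which usually contains phenol red too, it returns to red or pink. Aliquots can vary in shade, and this does not affect performance.

Your thawing and aliquoting were right, and a clear solution that coats evenly shows that the matrix has not gelled prematurely. Five passages with good attachment, normal growth and over 95% OCT4-positive cells are the best evidence that it is working, so no extra testing is needed.

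Carry on at your current dilution, keeping single-use aliquots at the temperature on the product sheet in a freezer without automatic defrost. As you have recently taken over the plates, it is worth knowing that protein concentration varies between lots, so check the certificate of analysis for the dilution when you start the next one.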